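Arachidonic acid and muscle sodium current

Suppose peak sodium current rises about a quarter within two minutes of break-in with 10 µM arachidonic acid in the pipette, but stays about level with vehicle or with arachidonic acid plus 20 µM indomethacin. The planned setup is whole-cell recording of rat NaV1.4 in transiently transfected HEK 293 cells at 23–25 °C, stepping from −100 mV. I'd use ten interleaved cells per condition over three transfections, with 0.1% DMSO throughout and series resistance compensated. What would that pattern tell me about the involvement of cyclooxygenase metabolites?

The timing is reasonable for an intracellular effect. Through a few megohms of access resistance, a small molecule enters a HEK cell with a time constant of roughly tens of seconds, although membrane partitioning will slow arachidonic acid. A 2 pL cell at 10 µM holds about ten million molecules, against perhaps tens of thousands of channels, and the pipette holds around a million cell volumes, so supply will not run out. Changes in access or recovery from inactivation after break-in could raise the current, but your level, interleaved vehicle group argues against both.

Could indomethacin simply suppress the current and hide the rise? Cancelling a 1.25-fold increase requires 20% inhibition, developing over the same two minutes. Block already established by pretreatment would drop out when each cell is normalised to its starting current. Direct sodium channel inhibition by anti-inflammatory drugs is mainly a concern with fenamates and diclofenac, generally at tens to hundreds of micromolar, and holding at −100 mV limits inactivated-state block. A closely matched cancellation by 20 µM indomethacin is therefore unlikely, and a few indomethacin-only cells would check it.

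The other question is whether cyclooxygenase is really the drug's target. Indomethacin inhibits it at roughly micromolar concentrations or below, so 20 µM is ample but not perfectly selective. HEK 293 cells have little cyclooxygenase, although converting only about 0.1% of the substrate would give 10 nM product before losses, enough for potent prostanoid signalling. Low activity therefore does not exclude the pathway.

I would take the pattern as pharmacological evidence that cyclooxygenase metabolites mediate the increase, and describe it as an indomethacin-sensitive enhancement of NaV1.4 current. It does not identify the metabolite or show that it acts directly on the channel. A structurally unrelated inhibitor, or rescue with a prostanoid in the presence of indomethacin, would make the assignment firmer.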